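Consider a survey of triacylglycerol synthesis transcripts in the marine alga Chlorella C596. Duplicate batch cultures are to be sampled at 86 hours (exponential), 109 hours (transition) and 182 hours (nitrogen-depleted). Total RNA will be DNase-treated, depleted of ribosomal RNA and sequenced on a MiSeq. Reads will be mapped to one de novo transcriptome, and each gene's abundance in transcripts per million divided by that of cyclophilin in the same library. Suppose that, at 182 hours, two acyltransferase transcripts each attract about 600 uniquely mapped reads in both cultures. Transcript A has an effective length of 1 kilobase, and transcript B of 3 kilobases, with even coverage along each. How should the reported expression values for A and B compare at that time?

By 182 hours, a nitrogen-starved Chlorella cell has slowed its division and protein synthesis and is diverting carbon into storage lipid. Its cyclophilin transcript may well have changed in abundance, which could distort comparisons between sampling times. However, A and B are measured in the same library and divided by the same cyclophilin value. A shift of any size cancels from their ratio, provided cyclophilin remains measurable.

During library preparation, each transcript is represented by short fragments, so a molecule with three times the effective length yields about three times as many reads. Degradation during harvest or strong end bias could weaken that proportionality, but the even coverage along both transcripts argues against a substantial effect. Transcripts per million corrects for length by dividing reads by effective length before applying a common library scaling factor. A therefore has about 600 reads per kilobase and B about 200.

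The reported value for A should be about three times that for B in both cultures, before and after division by cyclophilin.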